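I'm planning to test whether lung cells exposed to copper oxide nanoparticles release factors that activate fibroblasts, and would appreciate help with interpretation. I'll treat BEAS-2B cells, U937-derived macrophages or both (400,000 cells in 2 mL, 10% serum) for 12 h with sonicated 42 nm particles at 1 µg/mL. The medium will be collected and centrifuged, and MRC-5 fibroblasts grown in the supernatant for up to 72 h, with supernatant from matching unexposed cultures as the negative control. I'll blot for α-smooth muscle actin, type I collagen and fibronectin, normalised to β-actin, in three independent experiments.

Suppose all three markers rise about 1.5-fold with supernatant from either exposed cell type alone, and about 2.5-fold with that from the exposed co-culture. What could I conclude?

Each well starts with 2 µg of copper oxide, equivalent to about 13 µM copper. Over 12 hours, some particles settle or enter cells, and some dissolve. Centrifugation removes debris and agglomerates, but dissolved copper and some fine particles travel onward with the secreted proteins. The unexposed control contains neither source of added copper.

Could this carry-over activate the fibroblasts? They receive at most 13 µM, mostly bound to amino acids and to albumin, which is roughly 40 µM in 10% serum. That is a mild exposure, and a coordinated rise in all three markers from it is not especially likely. Moreover, every exposed culture began with the same dose. To explain a threefold larger increment, the co-culture would have to pass on substantially more active copper, although it should retain about as much or more. A contribution to the smaller responses remains possible, and particles incubated in cell-free medium and processed identically would measure it.

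At the final comparison, two independent 1.5-fold effects predict 2-fold if additive or 2.25-fold if multiplicative, both close to 2.5 on a blot. If the co-culture contains 400,000 of each cell type, simple summation could suffice. If it contains 400,000 in total, exceeding both single cultures points more convincingly to interaction.

The likeliest conclusion is that exposed epithelial cells and macrophages release factors that push MRC-5 cells towards a myofibroblast phenotype, with the strongest activity from co-culture. Direct copper action is unlikely to explain that pattern. The result does not identify the factors or, by itself, establish synergy.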